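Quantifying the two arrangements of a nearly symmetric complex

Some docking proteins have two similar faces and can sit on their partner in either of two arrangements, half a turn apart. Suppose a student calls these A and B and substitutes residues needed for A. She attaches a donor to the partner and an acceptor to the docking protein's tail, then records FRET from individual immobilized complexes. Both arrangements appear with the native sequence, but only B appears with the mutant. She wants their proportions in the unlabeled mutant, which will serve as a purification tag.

It is natural to answer that all of it is B. However, her experiment changed the protein twice, once by mutation and once by labeling. Turning the protein around puts its tail in a new environment, so the dye may penalize A alone. The native protein can tolerate that penalty and still show two peaks, whereas a mild additional penalty pushes A below detection. Affinity stays high through B, and observing more molecules only makes the biased estimate more precise. Without dye, A could still predominate.

She should first model the dyes in both arrangements and select positions away from either interface and the mutated residues. Next she needs a dye-free way to distinguish A from B. Single-molecule pulling serves if they differ mechanically. Each partner is tethered at a defined site and carries a known marker domain, and a trace counts only when both markers unfold.

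Assignments should use the complete trace, because unfolding of a stabilizing domain can make a strong complex part at low force. Sound assignments give proportions that are independent of pulling speed and that move in opposite directions for mutations against A and against B. She should then compare the native protein's proportions between techniques. A shortage of A in FRET warns that mutations against A will be overrated.

The decisive measurement is of the mutant, labeled and unlabeled, in that same pulling assay. Both native forms are useful companions but cannot replace it, since the penalties need not be additive. For each sample, she calculates

odds of A = f/(1−f),

where f is the fraction in A. The labeled-to-unlabeled odds ratio quantifies dye bias, while the unlabeled mutant-to-native ratio quantifies the mutation. A twofold or threefold drop would leave a strongly favored arrangement in the majority.

She should report f for the unlabeled tag and can check further by moving the dye. Until then, anything from near zero to nearly the native value is possible. How often large biases occur is poorly established, and brief contacts may favor the faster-forming arrangement, so she should vary contact time before attributing every discrepancy to dye.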